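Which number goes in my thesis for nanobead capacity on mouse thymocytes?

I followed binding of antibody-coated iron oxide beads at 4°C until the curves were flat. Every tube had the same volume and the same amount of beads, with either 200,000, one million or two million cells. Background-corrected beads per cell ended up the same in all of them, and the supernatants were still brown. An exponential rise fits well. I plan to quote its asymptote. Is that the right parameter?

It is, and your different cell numbers are the reason you can trust it.

Brown supernatant and a tidy fit would not settle the matter alone. Nanobead binding can stall well short of capacity with most particles still free, possibly because only a small share carry enough well-oriented antibody. When that share is used up, people have to spin the cells down and supply new beads several times to reach the maximum.

Consider what such a shortage would do in your tubes. Each began with the same stock of good binders, so ten times as many cells would have to divide that stock ten times as thinly. Your load per cell did not fall. Total binding grew in proportion to cell number, which means the cells set the limit.

Go ahead with b(t) = A(1 − exp(−kt)) on the corrected counts, and quote A with a confidence interval from independent cell preparations. State the antibody, bead size and temperature, since the capacity belongs to that combination. Your single incubations are sufficient.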